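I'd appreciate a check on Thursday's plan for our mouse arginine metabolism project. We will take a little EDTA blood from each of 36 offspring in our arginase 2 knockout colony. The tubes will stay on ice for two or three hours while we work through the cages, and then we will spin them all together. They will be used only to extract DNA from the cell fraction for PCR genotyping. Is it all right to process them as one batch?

Match every tube to its mouse's ear mark as you collect it, because a mixed-up identity is the main threat to this job. Then go ahead and process them as one batch.

Time on ice is a concern when the readout is plasma arginine or ornithine. Some mouse blood held for a couple of hours gives very low arginine and high ornithine, and the hold is the likely reason. That is why blood for those measurements is spun immediately and its plasma quick-frozen and stored at −80°C. Your tubes supply only DNA. Whatever happens to the free amino acids, it cannot change which alleles a mouse carries, and genomic DNA keeps well in chilled EDTA blood for a few hours.

Mix each tube gently to prevent clots, and leave it on ice until you have finished the cages. Spin the set, keep the cell fraction including the buffy coat, and extract as you normally would. Run the PCR with known wild-type, heterozygous and knockout DNA and a no-template control. Keep Thursday's schedule as it is.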